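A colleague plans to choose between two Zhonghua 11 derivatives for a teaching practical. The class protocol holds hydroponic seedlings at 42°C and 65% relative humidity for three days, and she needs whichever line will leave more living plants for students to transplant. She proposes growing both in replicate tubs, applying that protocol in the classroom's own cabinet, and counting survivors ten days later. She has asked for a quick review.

The plan is sound. Humidity complicates these assays when survival is used to claim a mechanism or broad heat tolerance. Shoot dehydration helps kill the seedlings, so a line that conserves water can lead by more at 65% than in saturated air. Such claims call for both atmospheres and measurements of leaf water.

Here, the only decision is which line survives the class protocol, and she will test precisely that protocol in the cabinet that will be used. A plant that lives by saving water is as useful for transplanting as one that lives for any other reason. Results from saturated air would not alter her choice.

She should place both lines in every tub, randomize their positions, replenish the solution as the class will, and verify that the cabinet holds its settings. She should then compare the surviving fractions tub by tub. I recommend proceeding at the single humidity and bulking seed of the line with the higher survival.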